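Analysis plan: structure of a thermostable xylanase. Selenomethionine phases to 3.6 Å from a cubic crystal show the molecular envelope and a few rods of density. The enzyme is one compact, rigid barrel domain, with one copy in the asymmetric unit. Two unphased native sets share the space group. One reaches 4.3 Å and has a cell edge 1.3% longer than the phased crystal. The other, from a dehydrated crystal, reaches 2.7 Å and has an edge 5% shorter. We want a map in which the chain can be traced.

The usual approach is cross-crystal averaging with the best-diffracting, least isomorphous crystal, and its flaw is that it assumes the molecule keeps its shape. In a multidomain protein, shrinkage of this size can accompany hinge motions that no single operator describes. With weak phases, one would then start with the closest cell.

This enzyme, however, is a single rigid domain. Dehydration may shift or turn it, but one operator can describe that movement. We will therefore use the 2.7 Å set, which offers the most independent information.

1. Improve the selenomethionine map by density modification, place tentative helices and draw one mask around the barrel.
2. Index both sets consistently.
3. Locate the barrel in the dehydrated cell by molecular replacement with the masked density, so that the starting operator is nearly correct.
4. Average in DMMULTI, supplying only amplitudes and sigmas for the native. Refine the operator and extend the phases gradually to 2.7 Å.
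5. Build once the connectivity is clear, and confirm the model with Rfree.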